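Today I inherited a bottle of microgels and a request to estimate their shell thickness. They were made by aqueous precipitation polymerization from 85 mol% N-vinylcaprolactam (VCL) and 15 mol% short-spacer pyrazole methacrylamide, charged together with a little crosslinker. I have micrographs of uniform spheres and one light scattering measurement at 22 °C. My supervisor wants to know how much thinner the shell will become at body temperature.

Uniform spheres arise when growing chains precipitate, whether or not they contain VCL. This fast comonomer, with pyrazoles beside the backbone, can exclude VCL, so I may have no shell. Before estimating anything, I will quantify composition by proton NMR on weighed, dialyzed, dried material with an internal standard, then compare sizes at 20 and 50 °C. Absent poly(VCL) signals and unchanged size would mean starting again. I would choose a long-spacer methacrylate, or reduce enrichment by adding comonomer about three minutes after initiation.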